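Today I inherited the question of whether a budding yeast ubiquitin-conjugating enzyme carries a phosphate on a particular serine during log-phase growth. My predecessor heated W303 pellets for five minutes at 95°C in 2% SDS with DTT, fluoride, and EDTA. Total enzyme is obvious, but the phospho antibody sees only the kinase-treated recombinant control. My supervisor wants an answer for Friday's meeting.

I cannot call this negative yet. Hot SDS can wipe out phospho detection and leave the total band, inhibitors notwithstanding. The recombinant lane skipped extraction, and pulling down from those lysates might only repeat the failure.

I'll freeze two pellets from one flask and treat one the old way. The other gets 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors, followed by three one-minute bursts with 0.5 mm glass beads, resting on ice between bursts. After adding loading buffer, I'll leave half unheated and give half five minutes at 95°C. Then I'll run 50 µg of each together and probe with both antibodies.

A band exclusive to bead lysis would blame preparation, provided it vanishes in the site mutant. If heating removes it, I'll drop heating. If nothing appears, I'll check recovery by adding phosphorylated standard before lysis.

The precedent is slim and the mechanism unsettled, so hot SDS stays if it does as well.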